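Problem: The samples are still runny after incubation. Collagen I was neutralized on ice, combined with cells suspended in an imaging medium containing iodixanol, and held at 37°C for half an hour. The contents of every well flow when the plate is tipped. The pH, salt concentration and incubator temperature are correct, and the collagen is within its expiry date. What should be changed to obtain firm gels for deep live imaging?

The telling detail is that iodixanol arrived with the cells, before any fibrils had formed. It reversibly inhibits fibril assembly, and a final concentration of just 3% can stop gelation. Using a little less is unlikely to help, because matching the cells' refractive index takes about seven times that amount.

Remedy: Recast with no iodixanol in either the collagen or the cell suspension. Give the gel 30–60 minutes at 37°C. Once it holds, add isotonic medium with about 22% w/v iodixanol and renew it two or three times. Equilibration takes an estimated hour at 1 mm thickness, or four hours at 2 mm. Image in that medium. Workflows that require premixing need covalent crosslinking instead.

Confirmation: Prepare one untreated, one soaked and one premixed gel without cells. Failure of only the premixed gel implicates iodixanol. Judge by tilting or rheometry, since an index-matched gel can look clear while solid. The soaking route is unproven, so verify that gels survive the whole imaging period and that cells stay alive and spread.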